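## Starvation survival depends on the medium

In at least one laboratory genotype, adult female Drosophila starved at 29°C die sooner on medium based on phosphate-buffered saline (PBS) than on agar containing the minerals and buffer of the chemically defined (holidic) diet. On this mineral agar, they last up to about ten days. Choosing the usual PBS therefore shortens your sampling window, and reading survival simply as a measure of energy reserves overlooks the medium's effect.

The buffer's few calories do not explain most of the gain. One unproven possibility is that flies benefit from ions and trace metals that PBS lacks. Alternatively, the salt load or pH of PBS could make them burn reserves faster. Earlier death thus does not show that flies die with fuel to spare.

## Setting up prolonged starvation

Replace PBS-based medium with 2% agar containing the holidic diet's ions, trace metals and acetic acid buffer (10 kcal per litre of finished medium). Omit sugars, amino acids, lipids, lipid-related metabolites, nucleic acids and vitamins. Take the published holidic recipe as your starting point for mineral amounts.

A workable routine is to keep 15 mated females per vial at 29°C and 65% humidity, transfer them every second day and count deaths twice daily.

Sampling on days 3, 5 and 7 captures late lipid changes in survivors. In control flies on mineral agar, lipid droplets in the liver-like oenocytes rise and later fall, while small droplets appear in the adjacent fat body after day 5. Stopping early misses these late changes, although whether adults on PBS lack them or pass through them sooner is unresolved.

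Not every genotype follows this sequence. Knocking down the desaturase Desat1 in oenocytes reduces their droplets throughout starvation and makes fat body lipid fall sharply at the start. Include a fed baseline, and also sample starvation-sensitive flies by day 2.

## Checking your own flies

The survival gain is reportedly smaller in males. It is unproven in wild-type strains, at other temperatures or against plain water agar.

If your flies or conditions differ, split one batch between mineral agar and your usual starvation medium, both at 2% agar, with a few vials of 15 flies each. Count deaths twice daily. If flies live longer on mineral agar, use it for long time courses. If they do not, keep your usual medium.

## Interpreting time to death

Mineral agar is not known to make survival a truer measure of reserves. Use it by default for prolonged starvation, compare groups on the same medium, and measure triglyceride and glycogen in dying flies before claiming that their reserves ran out.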